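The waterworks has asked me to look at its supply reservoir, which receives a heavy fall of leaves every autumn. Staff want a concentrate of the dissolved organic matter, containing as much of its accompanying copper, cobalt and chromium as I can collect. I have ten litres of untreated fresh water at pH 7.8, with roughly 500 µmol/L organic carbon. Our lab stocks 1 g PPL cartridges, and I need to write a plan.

Metal readings from an extract arise from two things: how much organic matter the sorbent catches, and how much metal that matter still holds. So any treatment multiplies my metal yield by its fold change in carbon yield times its fold change in metal per carbon.

That settles my biggest decision, which is to load at pH 2. Using the water as it comes sounds gentler, but most ligands would be charged and drain away with their metals. Protonating them should capture about four times the carbon. Dissociation costs around half the copper per carbon and hardly any cobalt, leaving me with twice the copper and four times the cobalt. Chromium could climb by tens of times.

I will filter, save subsamples for organic carbon and total dissolved metals, and take the remainder to pH 2 with trace-metal-grade HCl, confirming by measurement. Each cartridge gets methanol, then 0.01 M HCl, then one litre of sample, slowly. That is 0.5 mmol carbon, comfortably below the ceiling of about 1 mmol per gram. After washing with two cartridge volumes of 0.01 M HCl and drying with nitrogen, I will elute with at least 5 mL methanol and get the volume by weight. An aliquot goes to complete dryness, then into 1 M nitric acid with rhodium as internal standard, with 10–15 minutes of sonication ahead of ICP-MS.

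My expectations come from limited river evidence, so I need reservoir replicates at both pH values, compared on yield and metal per carbon after subtracting blanks, especially for chromium. For recovery I will divide metal extracted by dissolved metal loaded, expecting a small fraction. Any totals measured through chelating resin need UV digestion first, or I will miss much of the cobalt.

I will call the result metal extractable by PPL at pH 2. Acid might move metals between ligands or encourage chromium(VI) reduction, so questions about the original complexes would require inorganic spikes and natural-pH extracts too.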